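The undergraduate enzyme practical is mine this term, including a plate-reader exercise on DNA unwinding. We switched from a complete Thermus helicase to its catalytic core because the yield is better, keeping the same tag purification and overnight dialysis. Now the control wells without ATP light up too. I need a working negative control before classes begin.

Remaking the batch to remove nuclease is the routine fix, but it could reproduce the problem if this core holds on to cellular nucleotide better than our old enzyme did. I have only thin grounds for that idea, but checking is cheap. I'll see whether its A260/A280 exceeds the old enzyme's, then continue dialysis toward a steady 0.6 or so. With protein concentration held constant, I'll plate treated and untreated core, both with and without ATP. If treated core lights up only with ATP, longer dialysis goes into our protocol. If it still works alone, I'll examine cleavage and passive melting.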